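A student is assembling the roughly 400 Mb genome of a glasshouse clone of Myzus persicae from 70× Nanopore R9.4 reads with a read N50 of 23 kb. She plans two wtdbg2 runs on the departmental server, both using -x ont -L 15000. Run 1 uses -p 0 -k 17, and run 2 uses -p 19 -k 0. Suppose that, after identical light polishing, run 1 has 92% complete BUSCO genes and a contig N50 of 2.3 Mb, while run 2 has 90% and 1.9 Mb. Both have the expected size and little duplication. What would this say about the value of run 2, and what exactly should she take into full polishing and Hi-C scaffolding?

The first loss occurs at the length filter. With a read N50 of 23 kb, more than half the bases survive a 15 kb cutoff, probably about 50×, which is adequate. Small symbiont plasmids may disappear, but they are irrelevant to nuclear scaffolding. Both runs receive the same reads, so filtering cannot explain their difference.

They diverge at seeding. Run 1 uses ordinary 17-mers, whereas run 2 uses homopolymer-compressed 19-mers. Compression tolerates the run-length errors typical of R9.4 but sacrifices information in an AT-rich genome. Each setting will therefore find overlaps the other misses, and graph cleaning will then break or discard different poorly supported regions. Expected size and low duplication argue against extensive retained haplotigs, but could easily conceal several megabases of different omissions.

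Light polishing leaves frameshifts that depress BUSCO scores, and full polishing may erase the two-point gap. It will not restore substantial regions that were never assembled. Nor do the totals show that run 2's genes are a subset of run 1's: anywhere from none to all of the 8% incomplete in run 1 could be complete in run 2. Likewise, N50 says nothing about whether the breaks coincide.

The avoidable loss thus comes when she picks a winner and discards the other assembly. Hi-C can order contigs but cannot supply missing sequence. Merging costs little, and its hazards, false joins and duplicated sequence, can be checked with data already in hand.

She should take forward a conservative quickmerge assembly, with run 1 as backbone and run 2 bridging and extending it. Run 2 is probably complementary, although these totals cannot prove it. Before full polishing and Hi-C, she should undo new joins that lack spanning reads, and compare BUSCO results gene by gene to reverse any losses or duplications introduced by merging.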